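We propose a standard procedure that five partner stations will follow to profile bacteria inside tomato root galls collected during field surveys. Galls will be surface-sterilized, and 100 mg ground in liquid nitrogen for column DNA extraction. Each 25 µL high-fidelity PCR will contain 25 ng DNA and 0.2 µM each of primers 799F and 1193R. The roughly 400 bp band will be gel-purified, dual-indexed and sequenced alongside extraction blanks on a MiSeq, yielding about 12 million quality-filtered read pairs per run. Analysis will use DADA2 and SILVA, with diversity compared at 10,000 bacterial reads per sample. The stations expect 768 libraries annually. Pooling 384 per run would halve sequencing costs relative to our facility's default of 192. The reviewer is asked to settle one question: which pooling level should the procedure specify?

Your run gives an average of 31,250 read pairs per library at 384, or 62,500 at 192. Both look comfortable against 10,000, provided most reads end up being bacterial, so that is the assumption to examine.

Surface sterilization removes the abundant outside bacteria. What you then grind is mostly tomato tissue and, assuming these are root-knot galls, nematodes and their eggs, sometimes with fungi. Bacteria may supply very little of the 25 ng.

With so little target, even inefficient amplification of something else could take a large share of your reads. Primer 799F discriminates against plastids and the gel removes the longer mitochondrial band, but the outcome depends on how that selectivity compares with the excess of host template. You have a number for neither, so no calculation from this protocol can give the bacterial share.

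What happens is an empirical matter, and it differs among laboratories. Some plant tissues give nearly pure bacterial libraries this way, yet tomato galls can remain over 90% host. You need at least 32% bacterial reads at 384 and 16% at 192, so both could fail.

Specify neither until you have a measurement. Put about three representative gall extracts and a blank on a shared run, and classify everything, which will also expose any nematode or fungal products. If tomato dominates, repeat with blocking oligos in the first PCR, matched to the offending organelle genes and capped with a 3′ C3 spacer, initially at five to ten times the primer concentration. Then pool according to your lowest bacterial share, allowing at most twelve libraries per run for each percentage point and leaving some room for uneven pooling.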